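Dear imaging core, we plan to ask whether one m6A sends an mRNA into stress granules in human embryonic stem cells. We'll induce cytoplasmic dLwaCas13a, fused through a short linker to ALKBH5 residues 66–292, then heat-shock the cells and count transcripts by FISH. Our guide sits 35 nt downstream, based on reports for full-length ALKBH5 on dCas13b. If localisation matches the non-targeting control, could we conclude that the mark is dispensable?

Your inference depends on a range established with one tool holding for another. Figures transferred like this describe their source, and conceal how far the new case departs from it. In bacterial copy counting, replication speeds from other species predict too little extra DNA near a slow grower's replication origin, probably because it also copies slowly. A single insert can then pass for a duplication.

Your source editor reportedly works kilobases from its guide, so it leads you to expect too much reach. The isolated domain acts very locally, possibly because it holds RNA less tightly. Identical images would most likely mean that the mark was never removed, and you could discard a real function.

Before booking, redesign the spacer to cover the methylated adenosine. ALKBH5's preference for single-stranded RNA is misleading here: overlapping guides work, while a gap of just 3 nt can prevent editing, though few positions have been mapped. Test two or three unique 28-nt windows, beginning with −14 to +13, and verify removal by the site-specific SELECT assay after 24 hours. Removal will be partial, so even then a negative result has limits. Bring us cells carrying the best overlapping guide, with both the active editor and its inactive H204A version.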